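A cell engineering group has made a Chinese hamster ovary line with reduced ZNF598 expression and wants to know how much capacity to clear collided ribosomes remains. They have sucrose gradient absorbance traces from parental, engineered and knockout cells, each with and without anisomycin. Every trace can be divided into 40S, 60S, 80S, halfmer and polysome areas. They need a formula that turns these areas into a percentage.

Choose the areas that respond to ZNF598: polysomes, which fall, and both 60S and 80S, which rise. Express each as a fraction of total ribosomal absorbance. Model its anisomycin-induced change as Δ = B + aS, where B is the ZNF598-independent change, S is the full dependent change, and a is the remaining response. Knockout gives B and parental gives B + S, so percentage inhibition is 100 × (Δparental − Δengineered)/(Δparental − Δknockout). Halfmers persist in human knockouts, so their S may be near zero and dividing by it magnifies noise. Exclude them, and average the other three wherever controls separate clearly. Hamster cells need validation, so verify those directions first.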